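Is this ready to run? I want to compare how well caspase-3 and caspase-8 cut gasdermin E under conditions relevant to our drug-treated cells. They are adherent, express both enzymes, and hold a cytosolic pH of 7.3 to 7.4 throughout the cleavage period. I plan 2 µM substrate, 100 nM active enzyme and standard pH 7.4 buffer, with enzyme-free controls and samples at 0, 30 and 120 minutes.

Whenever two enzymes share a buffer, I ask whether it holds one of them further below its natural performance than the other. With this pair it can. Caspase-8 is weak on gasdermin E in standard buffer but markedly better at pH 6.5, and appears to take over caspase-3's cut at Asp270 in acidified cells. That is why an assay should span the pH values the cells really reach.

The underestimate requires cells that depart from the assay's pH, however, and yours stay at 7.3 to 7.4 while cleavage happens. Your buffer already represents them, and caspase-3 is the established route in cells that remain neutral. Go ahead as written, compare the fractions cleaved on one gel, and report the ranking at pH 7.4.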